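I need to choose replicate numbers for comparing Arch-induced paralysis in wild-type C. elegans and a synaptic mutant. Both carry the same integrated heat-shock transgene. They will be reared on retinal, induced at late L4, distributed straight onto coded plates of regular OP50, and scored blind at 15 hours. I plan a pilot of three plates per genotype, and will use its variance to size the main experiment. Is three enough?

The usual fear is scatter from mosaic expression, but an integrated transgene largely removes that.

Before counting plates, I should ask whether two things that must coincide actually do. When a perishable input stops ahead of the slow product that needs it, every group can sit at the floor, and measurements at the floor agree beautifully while revealing nothing.

My coded plates end retinal feeding before Arch has been made. Both genotypes would show essentially no paralysis, giving a variance near zero and no apparent difference. I would size the study on meaningless numbers, or decide that the mutation has no effect. More plates would only repeat the mistake.

Free retinal is thought to become insufficient within about 6 hours of withdrawal, and induced Arch isn't fully effective until about 12, so feeding must continue while the protein builds up. I'll seed every coded plate with bacteria containing 500 µM retinal and hold them in the dark at 20°C. I'll add never-fed worms as a baseline. Only when fed wild types stop at something like 90% will I use the pilot's variance to choose replicate numbers.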